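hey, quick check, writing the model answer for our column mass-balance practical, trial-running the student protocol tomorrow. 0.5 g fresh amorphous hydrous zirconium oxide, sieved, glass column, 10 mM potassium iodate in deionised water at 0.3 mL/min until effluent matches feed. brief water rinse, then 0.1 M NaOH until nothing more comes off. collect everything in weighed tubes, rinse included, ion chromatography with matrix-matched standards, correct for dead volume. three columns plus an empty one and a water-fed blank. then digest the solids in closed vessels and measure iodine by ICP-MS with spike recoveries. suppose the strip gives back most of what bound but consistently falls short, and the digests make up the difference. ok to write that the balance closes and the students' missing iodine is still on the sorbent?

Let me put rough sizes on the balance. If the oxide holds around 0.5 to 1 mmol of iodate per gram, each column binds 250 to 500 micromoles. The feed supplies 3 micromoles per minute, so saturation needs at least 25 to 50 mL and roughly one and a half to three hours. You load until the effluent matches the feed, so the exact capacity is not critical. Slow uptake might continue beyond that point, but the accounting does not require equilibrium.

Could trapped liquid explain the shortfall? A millilitre of feed contains 10 micromoles, a few percent of the load, but you correct for dead volume and collect the rinse. The strip then flushes the bed many times over. Hydroxide should not run short either, since 5 mL roughly matches the bound iodate and you keep supplying it. A slow tail could slip below detection, but whatever has not left the column will be in the digest.

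I also wonder about iodine escaping or changing form. Iodate is nonvolatile, and there is no obvious reductant in this system. Acid digestion could lose iodine, but closed vessels and spike recoveries address that, and loss would widen the gap. ICP-MS carryover or contamination could inflate the residue, although the water-fed blank checks background, and an artefact is unlikely to match the deficit in three columns. A 10% shortfall would be roughly 3 to 6 mg of iodine, far above ordinary background. The empty column covers retention by the apparatus.

What persuades me is that the residue is measured independently, rather than assigned by subtraction. That establishes where the iodine is, and your sentence makes no claim about its chemical form or why it stays there.

I would go ahead as planned. If tomorrow's results come out as you describe, I am confident you can write that the balance closes within measurement uncertainty and that the iodine missing under this protocol remains on the sorbent.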